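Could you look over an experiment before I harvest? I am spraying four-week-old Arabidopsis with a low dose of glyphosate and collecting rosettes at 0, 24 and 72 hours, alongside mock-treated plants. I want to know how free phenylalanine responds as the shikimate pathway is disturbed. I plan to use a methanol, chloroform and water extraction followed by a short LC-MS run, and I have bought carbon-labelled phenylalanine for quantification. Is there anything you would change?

Replace the water with alkaline buffer. Glyphosate can raise arogenate, and roughly half of that decomposes to phenylalanine in unbuffered extracts. You could see a false rise or miss a real fall. Your labelled standard corrects for phenylalanine lost, but cannot detect phenylalanine gained.

1. Extract 30–40 mg frozen powder for an hour on ice in 400 µL of 2:1 methanol:chloroform with 25 µM norvaline, then centrifuge cold.
2. Mix 175 µL supernatant with 75 µL chloroform and 135 µL cold 1% 2-amino-2-methyl-1-propanol at pH 10. This holds conversion to about 5% or less.
3. Centrifuge, freeze-dry the top layer, and take it up in 100 µL of 80% methanol containing 1 mM NaOH.
4. Use a zwitterionic HILIC gradient long enough to resolve phenylalanine from the later arogenate peak. Both produce phenylalanine ions, so assign them by retention time.

I can't predict the bias at your dose. Prepare duplicates from each time point with water and no NaOH, and look for extra phenylalanine accompanied by less arogenate.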